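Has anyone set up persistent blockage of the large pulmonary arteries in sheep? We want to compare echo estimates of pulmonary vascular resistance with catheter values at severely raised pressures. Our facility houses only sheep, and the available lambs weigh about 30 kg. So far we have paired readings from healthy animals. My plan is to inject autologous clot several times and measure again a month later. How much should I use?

Much of that clot is likely to be gone within the month, and switching to beads would block small peripheral vessels. Consider borrowing a pig technique that uses nothing but long silk, which stays in the main and lobar arteries. Short clippings are no substitute.

In young pigs, you flush sterile 15 cm strands of size 0 silk individually with saline through a long 6 Fr sheath, usually 15–30 per sitting. Go left, right, left at weekly intervals, sparing the right cranial lobe. Halt above mean pulmonary pressures of 40, 45 and 50 mmHg in turn, or earlier for dropping output, systemic mean pressure below 60 mmHg or full occlusion. Expect roughly 50 mmHg after another four weeks.

Support is sparse even in pigs, and acute right ventricular failure can kill. Map your lambs' branches and run an approved pilot with follow-up angiography before trusting those numbers.

Wedge readings may mislead, so calculate your reference resistance as (mean pulmonary pressure − left ventricular end-diastolic pressure) / cardiac output.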